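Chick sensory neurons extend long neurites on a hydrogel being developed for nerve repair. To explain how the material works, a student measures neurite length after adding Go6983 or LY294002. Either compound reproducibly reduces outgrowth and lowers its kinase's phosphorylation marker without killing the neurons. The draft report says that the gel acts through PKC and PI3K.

**What single cause could produce both results?** The compounds could share an off-target. Both reportedly affect L-type calcium channels, which sensory neurons carry.

**Why do the controls miss this?** Off-target effects can be reproducible and harmless, and can occur while the intended kinase is also inhibited.

**What should precede the claim?** Test a chemically unrelated inhibitor of each kinase, pathway activators alone, and two channel blocker classes, such as nifedipine and diltiazem. If the second inhibitor suppresses its kinase but neurites still grow, the original hit was probably off-target.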